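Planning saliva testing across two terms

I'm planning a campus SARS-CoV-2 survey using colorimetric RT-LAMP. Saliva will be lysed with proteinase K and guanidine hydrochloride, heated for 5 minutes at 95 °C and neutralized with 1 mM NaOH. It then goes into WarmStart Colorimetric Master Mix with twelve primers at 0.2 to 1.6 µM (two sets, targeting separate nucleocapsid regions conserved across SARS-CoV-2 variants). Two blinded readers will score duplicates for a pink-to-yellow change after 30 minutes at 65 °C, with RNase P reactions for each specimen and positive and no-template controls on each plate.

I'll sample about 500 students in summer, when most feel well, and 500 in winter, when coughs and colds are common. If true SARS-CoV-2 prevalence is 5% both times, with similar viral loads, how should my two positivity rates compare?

With prevalence and viral loads fixed, the rates can differ systematically only if sensitivity or specificity changes with season.

One candidate is cross-reaction with winter respiratory viruses. Twelve primers offer many chances for partial matches, but LAMP requires at least six regions to be recognised in the right order and spacing. Common-cold coronaviruses are too divergent in their nucleocapsid sequences to make that likely, and influenza and rhinoviruses are unrelated. If roughly 5% of winter students carried another coronavirus, about 40% of them would have to test falsely positive to add two percentage points, which is implausible for ordinary SARS-CoV-2 primer sets. Primer-only amplification is limited by the 30-minute reading, monitored by the no-template controls, and has no seasonal preference.

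Another is acidic saliva, which can turn the indicator yellow without amplification. Neutralisation and dilution into the reaction reduce this, and any remaining cases are visible as tubes that are not pink before incubation. Colds are unlikely to shift saliva acidity enough to create an appreciable seasonal difference.

The two positivity rates should therefore be about the same: near 5%, or 25 students per term, and somewhat lower in both if weak infections are missed. At 80% sensitivity, for example, each would be about 4%. With 500 students per term, the standard error of the difference is about 1.4 percentage points, so a gap of up to roughly 2.7 points in either direction is compatible with chance.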